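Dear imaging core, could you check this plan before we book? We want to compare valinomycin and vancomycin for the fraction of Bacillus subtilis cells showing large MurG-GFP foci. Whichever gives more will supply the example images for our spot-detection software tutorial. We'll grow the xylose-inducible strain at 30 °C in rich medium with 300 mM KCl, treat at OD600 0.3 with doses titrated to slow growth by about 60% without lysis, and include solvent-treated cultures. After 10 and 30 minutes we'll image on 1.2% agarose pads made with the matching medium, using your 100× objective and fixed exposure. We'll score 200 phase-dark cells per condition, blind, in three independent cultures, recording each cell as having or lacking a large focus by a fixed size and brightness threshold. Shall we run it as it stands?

Valinomycin needs plenty of external potassium to depolarise cells, so a weak treatment would be my first concern. Your 300 mM KCl supplies that, matching pads avoid a drop in potassium on mounting, and titrating both drugs against growth shows that each is active in this medium. Equal growth inhibition does not mean equal damage, but it is a reasonable basis for choosing between two practical recipes.

Next, the foci might owe something to the preparation. Xylose-driven expression can encourage a GFP fusion to cluster, and cells under a coverslip can run short of oxygen and lose membrane potential. The solvent cultures share the strain, medium and mounting, so they will reveal that background. A drug could still interact with the tag or the pad, which would matter if you were making a claim about native MurG. For a software tutorial, though, a bright focus is a usable example whatever produced it.

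Could the scoring pick the wrong winner? A fixed brightness threshold could favour the treatment that leaves more GFP signal, and might miss dim clusters under the other. But you want large, clearly detectable spots at a given exposure, so the threshold selects for the property you need. Scoring each cell as positive or negative also avoids having to split touching spots. Restricting the count to phase-dark cells keeps lysed ghosts out, and the two time points give both a fast membrane effect and a slower cell wall effect a chance to appear.

That leaves sampling. With 200 cells, the counting error on a fraction is at most about 3.5 percentage points as a standard error, and three independent cultures scored blind will show whether a sizeable difference repeats. If the drugs are too close to separate, either will serve equally well. The images you score are also the kind of images you will use, so there is no untested step between the measurement and its purpose.

Yes, run it as it stands. I can't say which drug will win, but I am confident that this design is adequate for choosing your examples.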